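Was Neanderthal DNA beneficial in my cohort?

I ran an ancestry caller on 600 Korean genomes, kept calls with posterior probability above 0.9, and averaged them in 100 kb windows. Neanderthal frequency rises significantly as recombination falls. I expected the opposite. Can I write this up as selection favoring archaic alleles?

Correlating one map's small windows is customary, but it mixes biology with detectability. Low recombination leaves longer, more visible tracts, which can make the correlation negative under some callers and cutoffs. For ancestry this old and rare, callers agree poorly around 100 kb and well only above several megabases.

Add other callers, other cutoffs and mean posteriors. Separate scales with a maximal overlap Haar wavelet transform, then correlate the maps with each other before correlating them with recombination. Interpret only consistent results. Your negative sign is probably artifactual, although that explanation remains unproven.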